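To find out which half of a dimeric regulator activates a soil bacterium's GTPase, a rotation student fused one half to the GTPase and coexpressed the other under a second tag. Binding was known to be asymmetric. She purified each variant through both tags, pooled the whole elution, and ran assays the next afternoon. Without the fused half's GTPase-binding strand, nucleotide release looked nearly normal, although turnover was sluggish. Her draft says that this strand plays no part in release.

That sentence should wait, because the disagreement between assays suggests the tube may hold several species. A strand that binds the GTPase can also keep the complex assembled without touching the dimer interface. Once it is gone, the unfused half may drift away and pair with another like it. These wild-type dimers could then promote release on other molecules, covering for the very strand she deleted.

Pooling everything and waiting overnight added to the risk. She should repurify, keep early second-column fractions with balanced subunits, gel-filter in the cold and measure straight away. Even clean material can separate again, however, so the essential step is size exclusion with multiangle light scattering for each variant under her assay conditions.

If this mutant gives one peak of the calculated mass, its release rate can be interpreted. If it yields free regulator or larger assemblies, neither the fast release nor the slow turnover defines the strand's role. She should then turn to the reciprocal deletion. Finding it intact and active would show that the fused half's strand is sufficient.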